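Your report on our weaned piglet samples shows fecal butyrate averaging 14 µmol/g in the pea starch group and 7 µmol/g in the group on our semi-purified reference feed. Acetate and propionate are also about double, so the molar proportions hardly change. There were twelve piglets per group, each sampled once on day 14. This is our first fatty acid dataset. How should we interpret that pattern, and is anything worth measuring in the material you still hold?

The pattern shows a higher total short-chain fatty acid concentration, with no sign of a specific shift toward butyrate. The likeliest explanation is more fermentation overall, because pea starch partly escapes digestion, whereas semi-purified feeds usually leave little for the hindgut.

The first thing to measure in the remaining material is dry matter, since on a wet weight basis a difference in water content moves all three acids together. If the gap persists per gram of dry feces, dilution doesn't explain it. Next I'd measure pH, where lower values would support more fermentation, and residual starch, which would show whether some escaped both digestion and fermentation. Ammonia is useful if protein fermentation interests you. Please also check that both groups' samples were frozen equally quickly, as fermentation continues after collection.

Twelve per group is reasonable, but plot the individual values, flag any scouring piglets, and use pen as the experimental unit if they were fed by pen. Report totals and molar proportions with confidence intervals, alongside feed intake.

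Describe the result as higher fecal concentrations on day 14. Most of these acids are absorbed before excretion, so feces can't establish production rates and may miss a butyrate shift further up. Cecal and proximal colon digesta would address that shift in your next trial.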